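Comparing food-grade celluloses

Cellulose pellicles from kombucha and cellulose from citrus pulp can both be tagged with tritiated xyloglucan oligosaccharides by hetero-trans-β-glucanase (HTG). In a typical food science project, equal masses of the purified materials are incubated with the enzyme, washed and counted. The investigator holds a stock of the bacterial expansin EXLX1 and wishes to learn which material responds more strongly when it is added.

Both materials may seem unresponsive at pH 5.5, because expansin adds little at HTG's own optimum. Stimulation is generally largest at pH 4.5 and moderate at 6–6.8, although few celluloses have been examined. Assay each material at these four values, with and without expansin, and divide the blank-corrected counts of the first by those of the second. Compare the materials at the shared pH giving the largest reproducible ratios with counts clearly above background. Always include bovine serum albumin at 0.33 mg/ml. Expansin's effect survives it, whereas the nonspecific benefit of extra protein is already supplied.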